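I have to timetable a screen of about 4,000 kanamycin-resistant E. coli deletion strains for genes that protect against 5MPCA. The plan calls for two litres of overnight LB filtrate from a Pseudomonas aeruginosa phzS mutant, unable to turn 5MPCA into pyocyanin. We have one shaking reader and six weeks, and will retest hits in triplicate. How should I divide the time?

Everything downstream hangs on one reagent, defined only by the reaction its maker can't perform. An unused intermediate isn't bound to end up in the medium, and a large experiment simply repeats that gamble in every well. Overnight phzS supernatants can be nearly devoid of 5MPCA, and the cause hasn't been settled. I could spend six weeks mapping defences against other Pseudomonas secretions, and the retests would faithfully confirm them.

Not every lab finds this, so the first days go to a small culture and LC-MS at m/z 239.0815. Meanwhile I'll start on E. coli K-12 with phzA-G, phzM and phzS frameshifted at nucleotide 998, allowing time to sequence and retransform the plasmid. A kanamycin marker will let me keep selection, and hence yield, during overnight growth at 30 °C. I'll reserve the reader only once a batch is verified and a pilot has found a partly inhibitory dose. Each screening day will begin with adding dithiothreitol to 5 mM, to strengthen activity, in both producer and empty-vector filtrates.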